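How can you tell whether something has gone or has merely stopped showing?

A fluorescent myelin sheath that loses its nerve fibre can persist as bright pieces linked by faint membrane. Confocal microscopy can miss the links, probably because they fall below its detection limit. Adding up the visible pieces is then likely to overstate myelin loss.

In young mice, some treatments make neurons stop expressing an identifying marker. A genetic label can still reach these cells, possibly because its activating enzyme, made from the marker gene, outlasts the marker. Anyone who dismisses them as wrongly labelled throws away the very neurons that changed.

In each case, the process under study erases the evidence of identity.

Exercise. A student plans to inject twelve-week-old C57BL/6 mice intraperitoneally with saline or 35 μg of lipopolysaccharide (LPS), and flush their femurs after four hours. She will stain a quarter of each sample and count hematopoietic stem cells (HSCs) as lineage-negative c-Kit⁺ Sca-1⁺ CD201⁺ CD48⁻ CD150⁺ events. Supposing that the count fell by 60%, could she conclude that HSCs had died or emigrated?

Solution. Every positive marker she demands is another way for an altered cell to go unrecognised. The vulnerable one here is known to be CD201, which drops steeply within four hours of LPS. Responding HSCs sink below threshold like the faint membrane, and are rejected as impurities like the switched neurons. A fall in the CD201⁺ fraction to 40% of its control value would explain her whole result, so neither death nor emigration follows.

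She should define HSCs without CD201, as live, single, lineage-negative c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells. That count holds steady under these conditions, although the evidence is slim and other times or stimuli need a pilot. With counting beads, HSCs per femur equal (HSC events ÷ bead events) × beads added ÷ 0.25. She should then split this population using a CD201 fluorescence-minus-one control and report both subsets. If cells have only changed phenotype, the negative subset should gain what the positive subset loses.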